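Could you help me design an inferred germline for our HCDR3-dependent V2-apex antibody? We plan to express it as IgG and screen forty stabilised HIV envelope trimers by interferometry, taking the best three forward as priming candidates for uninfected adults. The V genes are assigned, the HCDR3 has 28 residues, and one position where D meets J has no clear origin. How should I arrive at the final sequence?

Your construct comes from one person, but it will speak for many. When part of a molecule is generated by chance in each individual, even a perfect reconstruction of one copy need not resemble what the others carry.

Here the chance step is the trimming and nucleotide addition between D and J. Alignment addresses your donor's recombination event, whereas your vaccinees will have made their own. Leaving the mature residue in place isn't neutral either. It may favour binding, so you could advance three trimers that common precursors barely recognise.

Let unexposed people's repertoires decide that position. Revert the clearly templated residues, then obtain deep heavy-chain data from several donors. Search with an amino acid pattern running from the D motif to the end of HCDR3, with the spacing preserved, the end anchored and a wildcard at the unclear position. Leave the V-D junction free, and start with 28-residue loops. Tally all twenty amino acids, counting each clonotype once per donor, and check that the leader survives dropping any one donor. Build your IgG with that residue, even if it is neither the mature nor the D-encoded one.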